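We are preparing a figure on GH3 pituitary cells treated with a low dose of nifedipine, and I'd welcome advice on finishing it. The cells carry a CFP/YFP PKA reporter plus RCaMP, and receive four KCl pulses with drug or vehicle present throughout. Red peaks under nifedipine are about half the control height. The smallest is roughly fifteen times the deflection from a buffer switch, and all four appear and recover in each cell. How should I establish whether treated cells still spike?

Score the spikes directly from RCaMP. The deciding detail is that even your weakest treated response stands far above the buffer artifact, with no pulses missing.

Trouble arises when a drug pushes Ca²⁺ rises below what a low-affinity sensor can show. In KCl-pulsed MIN6 cells, for example, H89 can leave RCaMP flat despite continuing spikes. One then needs a high-affinity sensor such as YC-Nano50 beside RCaMP, with and without drug, in separate cells free of the CFP/YFP reporter. You have no missing response to explain, so another sensor is unnecessary.

For the figure, calculate F/F₀ from background-corrected red fluorescence, taking F₀ before the first pulse. Set a common cutoff above the buffer-switch deflections, and accept peaks that begin with KCl and fall after its removal. Show treated and vehicle traces on the same axes, with the PKA ratios beneath them, and give spike counts across independent dishes.

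The legend can state that spikes continue at this nifedipine dose. Describe the halving as a change in fluorescence response, since you have not calibrated it to concentration.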